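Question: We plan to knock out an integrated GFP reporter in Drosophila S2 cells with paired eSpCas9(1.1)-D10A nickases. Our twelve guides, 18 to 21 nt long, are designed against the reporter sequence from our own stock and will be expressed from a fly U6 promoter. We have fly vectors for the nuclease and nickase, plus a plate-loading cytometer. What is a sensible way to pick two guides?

Best answer: People usually worry about sequence differences between their cells and the reference, but designing against your own stock takes care of that.

I'd look instead at whether your selection test would ask for anything that the final experiment won't. If it does, some perfectly serviceable candidates will look dead. Vaccine labs see this when counting Newcastle disease vectors by cell damage: cells can be infected without showing much, and the titre reads low.

Your nuclease vector offers just such a test. It needs both cutting domains, HNH and RuvC, whereas the nickase uses only HNH. In human cells, weak eSpCas9(1.1) guides, including extended and truncated ones, can make good D10A pairs, possibly for that reason or because a strong partner compensates. In fly cells this is only a suspicion, but preselection could cost you your best combination.

So screen pairs with the nickase, and don't exclude guides on nuclease scores or length alone. Take every opposite-strand, PAM-out combination within about 100 bp and run three independent transfections, with single-guide and non-targeting controls at equal DNA. Rank by GFP loss above background, divided by the transfected fraction. Parallel nuclease wells should reveal whether the rankings disagree in S2 cells, but make your choice from the pairs.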